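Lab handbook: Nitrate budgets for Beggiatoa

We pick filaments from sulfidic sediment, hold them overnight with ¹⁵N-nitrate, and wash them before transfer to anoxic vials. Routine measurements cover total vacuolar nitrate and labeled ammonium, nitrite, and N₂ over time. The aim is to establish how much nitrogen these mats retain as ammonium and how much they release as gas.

1. **Measure the ¹⁵N fraction of the vacuolar nitrate at time zero in every batch.** Filaments arrive with unlabeled reserves that washing leaves intact and starvation may not exhaust. Assuming full labeling when it is really half will halve every yield.

2. Use at least three washed samples, so that you can estimate uncertainty. Freeze and thaw them repeatedly to open the cells, and subtract nitrate carried in adhering water.

3. Split each extract, because both values must describe the same material. Assay total nitrate in one portion. Clear the other of nitrite, treat it with cadmium and then sulfamic acid, and quantify ¹⁵N in the resulting N₂ by isotope ratio mass spectrometry.

4. Set f = ¹⁵N-nitrate / total nitrate, and report yield = excess ¹⁵N gained / (f × nitrate consumed), with propagated error. This restores the unlabeled share. Count ³⁰N₂ twice, since it carries two labels.

5. Check for nitrate uptake during incubation, because it can alter f and require repeat measurements.

6. Total the yields before proposing further sinks. Recovery significantly above 100% signals a faulty measurement or assumption.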